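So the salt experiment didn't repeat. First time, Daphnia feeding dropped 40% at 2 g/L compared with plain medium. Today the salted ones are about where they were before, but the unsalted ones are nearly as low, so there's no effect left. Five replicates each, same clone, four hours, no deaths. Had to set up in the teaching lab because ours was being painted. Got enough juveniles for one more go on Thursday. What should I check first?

Check the unsalted medium first, since it's the controls that changed. My suspects, in order, are these:

1. Different water or teaching lab glassware could have suppressed feeding through chlorine or detergent. Compare conductivity and pH, and bring your own medium and vessels.
2. Taller, narrower vessels can slow swimming and feeding, even at equal volume. Suspect this especially if only the controls' vessels changed. Match the original diameter and water depth throughout.
3. Cold or bright conditions could have limited both groups. Measure water temperature at that bench, and incubate in darkness at the original temperature.
4. The juveniles or algae may have differed. Compare body lengths, starting counts and animal-free blanks.

Before Thursday, use spare adults to compare your usual medium and glassware with today's. Then repeat with both treatments interspersed and blanks at each salinity. If controls recover, you have a fair test of salt. If they stay low, treat the 40% as unconfirmed.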